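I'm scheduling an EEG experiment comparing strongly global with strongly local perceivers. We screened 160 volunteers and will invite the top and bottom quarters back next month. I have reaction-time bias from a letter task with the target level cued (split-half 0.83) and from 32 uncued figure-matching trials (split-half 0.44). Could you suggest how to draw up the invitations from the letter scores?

Your letter task cues the level, and such scores retest around 0.3-0.4 despite excellent internal consistency. Expected group separation on return is roughly retest r × screening separation, so about two-thirds would vanish. Uncued matching times can retest near 0.7, preserving much more. Their 0.44 rests on too few trials to set a ceiling, even after correction.

Rank volunteers provisionally by median correct local minus global matching time. Because evidence for that score is sparse, repeat the screening next week, check its retest correlation, and, if it holds, invite using two-session averages.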